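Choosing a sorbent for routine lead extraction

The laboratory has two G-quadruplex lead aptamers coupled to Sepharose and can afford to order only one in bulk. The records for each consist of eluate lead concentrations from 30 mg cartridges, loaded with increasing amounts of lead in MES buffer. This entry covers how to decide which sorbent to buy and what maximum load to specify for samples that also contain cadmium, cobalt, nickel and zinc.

Most people would plot the existing recoveries and buy whichever sorbent holds more lead. In MES, however, DNA sorbents retain divalent metals largely regardless of sequence, so that ranking could reward background binding. Suppress the background before measuring capacity.

1. Make 5 mM MgCl₂ (1.02 g/L of the hexahydrate) at pH 6.0. This choice matters most. Magnesium probably covers nonspecific sites, although the mechanism is unconfirmed. Retest any additive, because mixtures containing Tris, sodium and potassium can leave lead on control DNA even with magnesium present.
2. Set up a parallel poly-T or alternating guanine and thymine cartridge to reveal background retention. A scrambled aptamer is unsuitable because it keeps neighbouring guanines.
3. Condition with 5 mL of medium at 4 °C to displace storage solution and EDTA.
4. Apply 30 ng of each metal in 1 mL of cold medium. Verify the pH first, as acidic standards shift it.
5. Wash with 5 mL at 4 °C, since 1 mL distinguishes aptamer from control less well. Losses without cooling are unmeasured, so compare fractions at both temperatures before dropping it.
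6. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes each time because release is slow.
7. Assay all metals in flow-through, wash and eluate. Percentage recovery is 100 × concentration × fraction volume / mass loaded. Expect eluates to contain about 80% of the lead with aptamer, about 10% with control, and under 15% of each competitor. If the control is high, extend the wash or revisit the medium.
8. Only then raise the load until recovery falls. Usable capacity is roughly 250–600 ng, depending on the aptamer. Choose among sorbents that passed step 7, and set the limit below the decline.

Do not expect either purchase to remove copper, which also binds control DNA and elutes with lead.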